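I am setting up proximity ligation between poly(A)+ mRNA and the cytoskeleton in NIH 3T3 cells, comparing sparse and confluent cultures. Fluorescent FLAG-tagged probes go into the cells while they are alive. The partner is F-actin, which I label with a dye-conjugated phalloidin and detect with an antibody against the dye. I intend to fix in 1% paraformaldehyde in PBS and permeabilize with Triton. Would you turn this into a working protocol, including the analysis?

Go ahead with paraformaldehyde. When probes hybridize in live cells, the protein partner decides the fixative. That would call for a change if your partner were vimentin, where paraformaldehyde can give less ligation signal than methanol and acetone despite normal staining. You are detecting F-actin through phalloidin, however, and methanol disrupts phalloidin binding. Your usual fixation is the appropriate one.

1. After delivering the probes, rest the cells in growth medium for 15 minutes.
2. Fix for 10 minutes in 1% paraformaldehyde in PBS, made from a methanol-free stock, and rinse in PBS.
3. Permeabilize for 5 minutes in 0.2% Triton X-100. Wash, block and label with your phalloidin conjugate.
4. Titrate the anti-FLAG and anti-dye antibodies on the ligation readout. Begin at one half to one twentieth of their immunofluorescence concentrations, and make sure the anti-dye antibody does not recognize the fluorophore on your RNA probe.
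5. Carry out ligation and amplification as the kit directs, handling sparse and confluent coverslips together.
6. Include cells given untagged probes, in which no more than about 0.2% of probe volume should overlap ligation signal. Also include cells treated with an actin-depolymerizing drug before fixation. They should lose nearly all signal, and the phalloidin channel will tell you whether the drug worked.
7. Acquire whole-cell stacks with constant settings. About 30 cells per condition is a reasonable start, followed by an independent repeat.
8. For each cell, report puncta divided by RNA probe volume, together with the percentage of probe volume overlapping ligation signal.

For F-actin in fibroblasts, an overlap of very roughly 20–70% is plausible. Labeling is deliberately incomplete, so that figure is a relative score and does not give the true fraction of mRNA bound to actin. Since both of your culture densities receive identical processing, you can compare their scores directly.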